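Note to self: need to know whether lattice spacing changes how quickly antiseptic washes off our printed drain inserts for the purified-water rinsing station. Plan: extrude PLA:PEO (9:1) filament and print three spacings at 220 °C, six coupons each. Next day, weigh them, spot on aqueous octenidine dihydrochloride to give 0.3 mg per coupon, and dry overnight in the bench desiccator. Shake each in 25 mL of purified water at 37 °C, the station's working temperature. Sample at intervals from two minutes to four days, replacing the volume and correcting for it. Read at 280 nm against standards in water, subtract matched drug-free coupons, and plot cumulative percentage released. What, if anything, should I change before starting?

A dose of 0.3 mg in 25 mL gives 12 micrograms per mL at complete release. Octenidine absorbs strongly near 280 nm, so I expect a comfortable signal even at partial release, and that concentration is far below its solubility in water. On those numbers, the plan looks ready to run.

If the curves nevertheless misled me, my first suspicion would be that the drug sat on the surface and simply dissolved, revealing little about transport through the polymer. But wash-off is precisely the question here. Sampling starts at two minutes, and if every spacing has lost nearly everything by then, that is a useful practical answer.

The medium could mislead if salts reduced the solubility of this cationic drug, or if it poorly represented service conditions. Here it is purified water at the station's own temperature, with standards to match. Heat damage is no concern either, because the drug goes on after printing.

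PEO will probably leach and could add haze, but it barely absorbs at this wavelength, and matched drug-free coupons should account for the background. Spacing will also change coupon mass, surface area and how the droplet spreads. With a fixed dose, I regard those as part of the effect being measured, and six coupons per spacing should reveal a large difference.

The most credible remaining explanation is octenidine sticking to the vessel, which would look like retention on the insert. That could lower the plateau, especially over four days. However, identical vessels should affect all three groups similarly, and smooth walls are unlikely to take up much of a 300 microgram dose. I doubt it would reverse the ranking.

I would run the plan unchanged, adding only a coupon-free vessel containing the same dose, shaken and sampled alongside the rest to confirm recovery. I expect much of the release to come early, and I am fairly confident the experiment will show whether spacing makes a practical difference to wash-off under this agitation.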